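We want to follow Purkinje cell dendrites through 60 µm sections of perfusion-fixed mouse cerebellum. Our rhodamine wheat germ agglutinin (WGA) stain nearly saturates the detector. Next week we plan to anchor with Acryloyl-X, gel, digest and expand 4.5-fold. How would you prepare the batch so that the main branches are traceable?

Switch to biotinylated WGA now. Acryloyl-X anchors through lysines, which WGA has few of, so much of your stain may wash out. Neither its current brightness nor antibody retention figures predict what survives.

Stain overnight, wash, and incubate with acrylamide-modified streptavidin before gelation, avoiding free biotin. The streptavidin copolymerizes and preserves the pattern. Anchor, gel, digest, wash out the protease, add a biotin-coupled fluorophore overnight, then wash and expand.

Results differ among labs, so first compare this with your rhodamine stain and a no-WGA control, setting exposures after expansion.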